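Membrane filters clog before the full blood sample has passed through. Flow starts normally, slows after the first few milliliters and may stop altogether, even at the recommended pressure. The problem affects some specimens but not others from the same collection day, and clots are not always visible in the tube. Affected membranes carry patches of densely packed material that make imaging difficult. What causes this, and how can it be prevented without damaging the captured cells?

The likeliest cause is microclots and platelet aggregates, which can be too small to see in the tube but readily block pores of about 8 µm. They trap leukocytes, producing dense patches and diverting flow through ever fewer pores. Differences in collection and in patients' platelet activation explain why only some specimens fail.

The main causes and their fixes, in order of likelihood, are:

- Clotting begins during collection. Discard the first 2 to 3 mL, fill EDTA tubes completely and invert them eight to ten times immediately. Avoid heparin, which can promote platelet clumping.
- Aging or chilled blood forms aggregates and releases sticky DNA. Keep it at room temperature and filter within four hours, or use a preservative tube validated for the filter.
- High leukocyte counts overload the membrane. Check the blood count and split these specimens between two membranes.
- Excessive fixation stiffens blood cells. If the protocol includes prefixation, keep its concentration and timing identical for every specimen.

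To distinguish these, stain a blocked membrane with DAPI and anti-CD41 or anti-CD61. Platelet-rich patches indicate aggregation, extracellular DNA strands indicate cell breakdown, and a uniform carpet of intact nuclei suggests overload or overfixation. A smear examined before filtration can reveal platelet clumps in advance.

For the next run, prewet the membrane, exclude bubbles and dilute the blood at least 1:1 in calcium-free, magnesium-free PBS with 0.5% BSA and 2 mM EDTA, unless the device requires its own buffer. If flow slows, do not raise the pressure, since this damages cells or forces them through. Transfer the remaining blood to a fresh membrane, rinse the first gently if it still flows, and image both, recording the volume filtered.

If clogging persists, use density gradient separation first, checking the resulting loss with spiked cells. A coarse prestrainer also helps, but can remove tumor cell clusters.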